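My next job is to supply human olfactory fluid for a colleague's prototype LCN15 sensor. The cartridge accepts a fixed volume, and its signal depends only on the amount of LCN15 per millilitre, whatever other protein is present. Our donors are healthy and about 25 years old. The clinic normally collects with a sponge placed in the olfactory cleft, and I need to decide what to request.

The routine cleft sponge has a weakness when results are expressed per unit protein: in young people with normal smell, it yields roughly ten times less LCN15 than a head-down saline lavage. This sensor, though, responds only to concentration. Millilitre for millilitre, lavage contains no more LCN15 than sponge fluid, and it would add an unknown dilution. I therefore gain nothing by switching. I will request sponges placed under direct view, recover the undiluted fluid, and load the cartridge's fixed volume as usual.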